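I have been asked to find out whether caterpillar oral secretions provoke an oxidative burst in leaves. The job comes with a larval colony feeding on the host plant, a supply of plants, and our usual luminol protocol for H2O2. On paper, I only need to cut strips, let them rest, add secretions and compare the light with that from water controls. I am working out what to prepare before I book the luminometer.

What would a flat trace tell me? Very little, since the secretions will travel into the luminol reaction with the peroxide. Those of Mythimna loreyi cut the light even at 1:500, enough to make a rice burst vanish. If I dilute more, I lose stimulus too, and I doubt that boiling would remove a small inhibitor.

So I need 3.5 kDa dialysis tubing and an extra night. I will reserve some crude material, spin the remainder, and dialyze it against repeated changes of cold water. What remains in the bag goes onto the strips at 1:100, scaled up for any swelling. I need the instrument before treatment and at one, three and five hours, and I will subtract the starting concentrations.

I cannot assume that every insect and plant behaves alike. I will first spike water and both diluted preparations with 2 µM H2O2, without leaves, and compare the gains over unspiked tubes after five minutes. Poor recovery means more dialysis. My report must also say that small elicitors may have left with the inhibitor.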